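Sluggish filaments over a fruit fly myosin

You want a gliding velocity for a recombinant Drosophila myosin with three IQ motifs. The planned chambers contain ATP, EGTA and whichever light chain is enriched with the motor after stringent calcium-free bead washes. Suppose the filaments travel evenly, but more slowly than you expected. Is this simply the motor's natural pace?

Check for a calmodulin shortage first. Truncated human myosin-19 needs added calmodulin for full speed in EGTA, although stringent EGTA pulldowns enrich RLC12B instead. Extra RLC12B alone gives even, sluggish gliding, and it slows the calmodulin-supplemented motor. Whether fly myosins behave similarly is unsettled.

Repeat the capture in 1 mM calcium alongside 1 mM EGTA, with IQ-deleted controls, and pursue candidates from either. Film one batch in EGTA with and without calmodulin, trying 4 µM first. Adopt the supplement if gliding improves, and drop it if both run equally fast and well.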